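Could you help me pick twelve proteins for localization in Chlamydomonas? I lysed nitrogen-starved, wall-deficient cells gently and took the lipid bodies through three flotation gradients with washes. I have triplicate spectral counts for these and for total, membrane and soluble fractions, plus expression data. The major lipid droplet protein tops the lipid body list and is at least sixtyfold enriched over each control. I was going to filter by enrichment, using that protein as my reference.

Your plan is reasonable. Enrichment filters cause trouble in crude, harshly disrupted preparations where even an abundant coat protein can have about the same share of every fraction. Your reference is strongly enriched against all three controls, so that problem is absent and you can use the ratios as usual.

First, confirm with a neutral lipid dye that the isolated droplets are intact. Limit the table to proteins with at least two peptides that appear in all three lipid body replicates.

Second, divide each spectral count by the protein's length. Scale these values to sum to one within each sample, then take the mean for each fraction.

Third, divide the lipid body mean by the total, membrane and soluble means separately. Where a control has no spectra, record an absence instead of an infinite ratio. Absence means little for a protein that barely registers in the droplets themselves.

Fourth, set your filter with the reference in view. Tenfold over each control is a sensible opening choice, since it lies comfortably below your marker and leaves room for counting noise and less exclusive residents. That figure is a judgment, so see whether any other established droplet proteins pass, and relax it if they do not.

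Fifth, remove obvious contaminants and choose twelve of the survivors, favoring strong, consistent enrichment backed by plenty of spectra. Include well-detected proteins found only in lipid bodies. You need not reserve slots for abundant proteins with flat ratios, since carryover is the likelier explanation in your material. Expression and lipid-related homology can inform close decisions, and a predicted hydrophobic anchor is unnecessary.

Finally, image each fusion in starved cells together with a neutral lipid stain, using the tagged reference protein as a positive control. Enrichment shows that a protein purifies with droplets, and the images will test whether it sits on them in the cell.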